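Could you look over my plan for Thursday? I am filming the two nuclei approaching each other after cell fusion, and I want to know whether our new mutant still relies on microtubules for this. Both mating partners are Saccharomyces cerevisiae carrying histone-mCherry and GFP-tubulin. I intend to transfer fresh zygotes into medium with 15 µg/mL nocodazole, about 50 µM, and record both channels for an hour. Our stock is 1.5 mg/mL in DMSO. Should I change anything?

Go ahead with 50 µM and the stock you have. That dose becomes a concern when it is borrowed for acute treatment of a filamentous fungus. In Podospora anserina, bundles can withstand several times as much and might keep carrying nuclei, so one titrates into the hundreds of micromolar. Your cells are budding yeast, the organism in which the usual dose is established, so you have no reason to start higher.

Add 10 µL of stock per mL of final medium just before use, and give the controls 1% DMSO. Treat mutant and wild-type zygotes side by side. Reports on effective doses are mixed and no figure holds everywhere, so use the GFP channel you are already recording to note when the microtubules disappear. From that point, score the fraction of zygotes whose nuclei meet and how fast the gap closes, using the whole recording. If the nuclei meet in DMSO but stay apart in the drug, the ordinary reading applies, and your mutant's nuclear movement appears to need microtubules.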